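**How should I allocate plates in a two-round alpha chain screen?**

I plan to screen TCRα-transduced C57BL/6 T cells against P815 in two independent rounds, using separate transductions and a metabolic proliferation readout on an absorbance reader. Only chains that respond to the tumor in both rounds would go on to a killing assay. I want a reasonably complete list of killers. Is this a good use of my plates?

**Best answer**

Spend the extra plates on a different stimulator. About half of the chains that make these T cells kill P815 fail a metabolic proliferation screen against it, and requiring two tumor passes cannot bring any of them back. They do show up against H-2d splenocytes.

Set up two assays in parallel, each with 100,000 T cells in 200 µL for 72 hours:

- In round-bottom wells, add 300,000 DBA/2 splenocytes, washed after 45 minutes in 25 µg/mL mitomycin C at 37°C.
- In flat-bottom wells, add 50,000 P815 cells, washed after 60 minutes in 50 µg/mL at 37°C. You still need these because some killers escape the splenocyte assay.

Count a response when it significantly exceeds both the chain's own unstimulated or syngeneic background and the allogeneic responses of untransduced and vector-only cells. One pass, with either stimulator, is enough to advance. Then let the killing assay settle your list, keeping chains that beat the control cells on P815 and leave a syngeneic tumor unharmed.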